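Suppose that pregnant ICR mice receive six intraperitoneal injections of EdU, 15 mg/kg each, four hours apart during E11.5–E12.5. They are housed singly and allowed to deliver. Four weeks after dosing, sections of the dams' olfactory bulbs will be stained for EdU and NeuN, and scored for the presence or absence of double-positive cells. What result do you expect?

Model answer: Repeated dosing in a pregnancy that goes to term raises the question of whether the offspring will survive. Where they must be reared for analysis, their loss ends the experiment, and this schedule at this stage loses almost all pups to stillbirth or abandonment, for unknown reasons.

That may well happen here, and it belongs in the welfare plan. However, the tissue being scored is the mother's. Adult mice continually produce olfactory bulb neurons from dividing precursors, whether or not they are nursing. Losing a litter might shift the number of new neurons, but the question asks only whether there are any.

I therefore expect double-positive cells. Precursors labeled during the injections have time in four weeks to reach the bulb and express NeuN. Stain and score as planned.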